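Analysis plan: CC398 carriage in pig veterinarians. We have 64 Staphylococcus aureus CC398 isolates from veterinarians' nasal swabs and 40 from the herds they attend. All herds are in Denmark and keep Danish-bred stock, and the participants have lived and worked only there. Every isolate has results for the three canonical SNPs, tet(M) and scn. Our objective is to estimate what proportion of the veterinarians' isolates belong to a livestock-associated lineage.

We will assign lineages by the canonical SNPs. These undercount livestock ancestry where animals carry a clade outside the classic livestock lineage, as in China, where a regional animal clade types as human and must be recognised in a tree containing local animal genomes. Our herds and participants are Danish, and the lineage predominant in Danish pigs is the one the assay detects. We will therefore accept the standard calls, check that livestock isolates generally carry tet(M) and lack scn, and report their proportion among the 64 with a confidence interval.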